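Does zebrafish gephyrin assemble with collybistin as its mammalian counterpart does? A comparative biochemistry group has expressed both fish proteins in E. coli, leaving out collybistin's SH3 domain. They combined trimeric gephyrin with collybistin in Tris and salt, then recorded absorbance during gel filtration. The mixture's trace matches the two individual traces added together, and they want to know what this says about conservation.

Start with what reaches the detector. In a simple model that ignores rebinding,

complex detected ≈ complex formed × exp(−k × t),

where k is the dissociation rate constant and t is time on the column. An additive trace therefore means either that little formed or that little survived.

For the mammalian proteins, stable assembly probably requires gephyrin's E domains to dimerize, which trimers suppress. Higher oligomers assemble without help, whereas trimers need brain lipid. It follows that fully conserved fish proteins would also give an additive trace here, so this run cannot establish divergence.

An informative design must vary both factors. Collect any gephyrin near 1.2 MDa separately from trimers. Mix each pool with collybistin, with and without Folch lipids dissolved in 1% dodecyl maltoside, using about 17 µM of each protein and lipid. After 30 minutes on ice, centrifuge and run Superose 6, including 0.01% detergent for lipid samples.

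Conservation predicts void complex in three conditions, with most from oligomers plus lipid. Transfer to fish is an assumption, so include mammalian proteins and matched single-protein runs.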